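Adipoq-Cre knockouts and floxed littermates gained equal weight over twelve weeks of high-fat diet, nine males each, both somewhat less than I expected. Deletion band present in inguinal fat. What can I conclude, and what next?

You can conclude that adding Cre had no large effect on weight gain in floxed males under these conditions. Nine per group gives about 80% power for a difference of 1.4 standard deviations, so report the confidence interval, as a modest effect could be missed. Fat distribution and glucose handling can also differ at equal weight.

The deletion band shows that some cells recombined, but not how much protein was lost. I would settle that first, and keep the mice on the diet while working through the following:

- Measure protein, or mRNA across the floxed exon, in inguinal and gonadal fat. Use adipocytes isolated by collagenase digestion and flotation, because stromal and immune cells retain the gene and can mask a good knockout.
- Include diet-matched wild types on the blot unless your stock is already validated. Occasionally a loxP insertion disrupts expression without Cre, leaving both groups deficient. If floxed controls run low, sequence the insertion junctions. A partial loss calls for wild-type controls throughout, and a null needs another allele to answer a fat-specific question.
- Check that the diet worked, ideally against chow controls. C57BL/6J males started at 6 to 8 weeks on 60% fat often reach about 40 g or more by twelve weeks. Low gain in both groups suggests something shared, such as a 45% diet, a resistant background, stale food, fighting or frequent handling.
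- Get body composition, fasting insulin and a glucose tolerance test (6 hour fast, 1 to 2 g/kg). Follow a week later with insulin tolerance, starting around 0.75 U/kg.
- At necropsy, weigh the fat depots and liver, fix and freeze some of each, and save plasma. Adipocyte size and liver triglyceride can reveal a storage defect that body weight hides.

If deletion is poor, recheck the genotypes and consider a flox/null cross. If deletion is good but the mice are barely obese, extend to 16 to 20 weeks with fresh diet, or house the next cohort near 30°C, which is especially informative for a gene involved in thermogenesis. Include females in that cohort, and Cre-only controls if a phenotype emerges.

With good deletion, normal expression in the floxed controls, clear obesity and matching metabolic results, I would accept the negative and write it up.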